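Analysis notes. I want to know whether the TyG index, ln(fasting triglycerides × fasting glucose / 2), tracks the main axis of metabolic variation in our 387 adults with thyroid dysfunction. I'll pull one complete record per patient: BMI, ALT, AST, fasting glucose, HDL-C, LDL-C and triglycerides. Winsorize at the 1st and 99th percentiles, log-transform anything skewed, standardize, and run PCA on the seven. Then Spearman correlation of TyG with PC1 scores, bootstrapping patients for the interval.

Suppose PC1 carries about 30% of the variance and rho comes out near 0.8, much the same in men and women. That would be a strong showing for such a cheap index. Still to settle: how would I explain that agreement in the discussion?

Each patient's triglyceride and glucose values travel along two routes. On one, they become TyG, which is simply log triglycerides plus log glucose minus a constant. On the other, they are winsorized, probably logged, standardized and added into PC1 with the other five variables. Winsorizing changes only about 2% of values and standardizing merely rescales them, so essentially the same two numbers, including their assay error and daily fluctuation, arrive on both sides of the correlation.

That overlap can be large enough to explain the result. As a rough illustration, if glucose and triglycerides were independent, equally variable on the log scale, and made up two of four equally weighted independent terms in a score, their sum would correlate with that score at about 0.71. Even with seven equally weighted terms, the figure would be about 0.53. The actual contribution depends on the loadings, but a PC1 carrying 30% of the variance has an eigenvalue of only 2.1 and could easily be dominated by triglycerides, HDL-C and glucose. The other 70% of the variation is left behind.

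Real biology probably contributes too, since high triglycerides tend to accompany low HDL-C and higher BMI. However, rho cannot separate that from the shared arithmetic. The bootstrap preserves the overlap in every resample, and the same overlap exists in men and women, so neither check helps.

The discussion should say that the agreement is expected in large part by construction, because both ingredients of TyG enter PC1, and that it does not independently validate the index. To test whether TyG tracks wider metabolic variation, rerun the PCA on BMI, ALT, AST, HDL-C and LDL-C alone, dropping LDL-C too if it was calculated using triglycerides. Report that correlation and the loadings, expecting a noticeably weaker association.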